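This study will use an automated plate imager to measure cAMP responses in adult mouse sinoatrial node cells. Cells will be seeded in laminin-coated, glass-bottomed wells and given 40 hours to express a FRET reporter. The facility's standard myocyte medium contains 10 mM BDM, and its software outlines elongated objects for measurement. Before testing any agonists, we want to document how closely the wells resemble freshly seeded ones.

The working supplement will be 20 µM (S)-nitro-blebbistatin, chosen to sustain both length and spindle fraction. We expect BDM wells to shorten and round up like wells lacking an uncoupler. Software that accepts only elongated objects would conceal this by finding the few cells that still appear fresh, so detection will be widened to include round cells and checked by eye.

Every isolation will supply four conditions: the working supplement, BDM, no drug and 6.5 µM blebbistatin. The last should sustain length with slightly fewer spindles, although its autofluorescence makes it a poor choice for FRET.

The imager will acquire large, randomly placed fields at 0 and 40 hours. The two primary outcomes will be spindle percentage (100 × elongated cells / all cells) and midline length, both including round cells. Counts per field will track detachment. The drug will be washed out before agonist testing.

Because findings elsewhere are mixed, about three preliminary isolations will test these expectations in our plates and determine the number needed to detect deterioration in BDM.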